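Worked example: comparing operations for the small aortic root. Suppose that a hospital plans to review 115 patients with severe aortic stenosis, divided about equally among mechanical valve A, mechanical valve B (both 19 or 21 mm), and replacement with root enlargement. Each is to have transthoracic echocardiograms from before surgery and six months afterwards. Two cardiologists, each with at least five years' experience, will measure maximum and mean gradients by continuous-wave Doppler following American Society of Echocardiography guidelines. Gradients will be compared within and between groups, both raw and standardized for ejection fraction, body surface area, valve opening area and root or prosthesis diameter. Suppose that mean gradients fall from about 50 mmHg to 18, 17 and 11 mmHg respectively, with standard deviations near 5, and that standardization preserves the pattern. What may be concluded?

Were this comparison to mislead, I would look first at the conversion of velocity to pressure, which standardization cannot verify. Narrow aortas and small bileaflet valves allow pressure recovery, so Doppler can overstate the net gradient. To erase your difference, however, this would have to remove roughly 35–40% of the reading in both small-valve groups and none after enlargement. Enlarged roots with prostheses also recover pressure, so some narrowing of the gap is more plausible than its disappearance.

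Reader variation is a smaller concern. Differences of roughly 1–3 mmHg are plausible, but random error is already included in your standard deviations. With about 38 patients per group, the standard error of a difference is about 1.15 mmHg. Creating a 6–7 mmHg gap would need a large bias aligned with the operation.

You may conclude that all three operations substantially reduce gradients, and that root enlargement is associated with six-month mean Doppler gradients about 6–7 mmHg lower, give or take 2.3 at 95% confidence. Valves A and B are not distinguishable, although equivalence is unproven. Because operations were not randomly assigned and the outcome is haemodynamic, this does not establish better survival, symptoms or overall safety.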